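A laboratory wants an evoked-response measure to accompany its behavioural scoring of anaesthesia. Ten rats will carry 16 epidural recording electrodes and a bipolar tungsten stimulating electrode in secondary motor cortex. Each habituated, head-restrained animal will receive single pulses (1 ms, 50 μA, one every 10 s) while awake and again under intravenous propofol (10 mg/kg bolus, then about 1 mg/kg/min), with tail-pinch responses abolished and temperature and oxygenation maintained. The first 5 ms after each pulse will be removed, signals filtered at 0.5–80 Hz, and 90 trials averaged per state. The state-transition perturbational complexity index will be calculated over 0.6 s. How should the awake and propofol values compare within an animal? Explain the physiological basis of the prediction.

I start with what the index rewards, which is a response that passes through many distinguishable patterns across electrodes and time, beyond those in the baseline. In awake cortex, depolarised neurons and recurrent cortical and thalamic connections can sustain such a sequence for a few hundred milliseconds. Propofol enhances GABA-A inhibition and makes the network bistable, so an initial activation tends to fall into a silent down state. When firing resumes, it has largely lost its timing relative to the pulse and averages away.

The animal, electrodes and current are the same in both states, but I wonder whether the effective stimulus is. Could 50 μA simply be too weak for anaesthetised cortex? To explain the difference, it would have to drop to around threshold. Yet 50 nC delivered within cortex should excite nearby axons directly, a process that propofol affects much less than subsequent synaptic propagation. A stronger pulse would probably produce a larger first wave and a deeper down state, without restoring the awake sequence. A clear early response under propofol would confirm that the pulse was effective.

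I also cannot assume that background activity cancels, because the index is referenced to baseline and propofol produces large slow waves. Averaging 90 trials reduces unrelated activity roughly ninefold in amplitude, though, and an early evoked response should stand well above the remainder. Residual noise could alter the size of the difference, but it is unlikely to create the loss of several hundred milliseconds of structured response.

I therefore expect the index to be clearly higher awake than under propofol in all or nearly all rats, plausibly by severalfold as a rough estimate. The propofol response may start large, but it should be brief and stereotyped, with suppressed high-frequency activity and early loss of phase locking as the down state interrupts recurrent signalling.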